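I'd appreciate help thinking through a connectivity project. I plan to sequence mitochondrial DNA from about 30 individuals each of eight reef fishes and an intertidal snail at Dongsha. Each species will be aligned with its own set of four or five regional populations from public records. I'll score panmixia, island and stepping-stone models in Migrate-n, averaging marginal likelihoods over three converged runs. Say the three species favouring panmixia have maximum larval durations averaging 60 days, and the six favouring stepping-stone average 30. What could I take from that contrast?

Let's put larval travel beside the distances sampled. At a rough net drift of 5 to 15 kilometres a day, 30 days gives 150 to 450 kilometres and 60 days gives 300 to 900. If eddies dominate, doubling the time increases spread only about 1.4-fold. Regional reefs are often hundreds of kilometres apart, so the extra month could plausibly remove the need for an intermediate stop.

Each species has its own sampling map, though, and closely spaced sites could favour panmixia. To produce our contrast, the long-duration species would need sites roughly 1.4 to two times closer together, or fewer intervening barriers. Spacing could easily vary that much, but it would also have to line up with larval duration. With a shared anchor at Dongsha and four or five regional populations each, we have no particular reason to expect that. It is more likely to add scatter, although a chance alignment among nine species is worth checking.

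We also have a signal that saturates. At roughly ten effective female migrants per generation, mitochondrial differentiation is only about 0.05, and at a few tens it becomes hard to resolve with 30 individuals. In a population of 100,000 breeding females, that is well under 0.1% immigration. Panmixia can therefore win despite very little demographic exchange, especially if the sequences have few variable sites. Repeated runs stabilise the calculation but add no genetic information.

We can take the contrast as suggestive support for longer larval life promoting regional gene flow, with shorter-duration species connected more through neighbouring reefs. With three species against six, one locus and only one snail, it remains an association. We should show all nine durations beside site spacing, haplotype diversity and Bayes factors, and see whether it survives dropping each species in turn. We should describe panmixia as no detectable mitochondrial structure over many generations, without inferring that these reefs replenish one another each year.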